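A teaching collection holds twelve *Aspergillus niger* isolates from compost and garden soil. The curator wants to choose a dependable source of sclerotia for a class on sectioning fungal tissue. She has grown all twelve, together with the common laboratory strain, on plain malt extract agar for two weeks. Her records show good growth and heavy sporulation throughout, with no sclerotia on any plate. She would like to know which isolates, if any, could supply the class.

A sclerotium count reflects both what an isolate can do and whether its surroundings prompt it to do so. As a rough model, count = capacity × induction. When induction is near zero, every isolate scores near zero, and more plain plates will not rank them. The procedure follows from this.

First, raise induction. Triton X-100 does so in the laboratory strain and in many wild isolates, but it needs a suitable base. Malt extract agar works, whereas Aspergillus minimal and complete media do not. Combine 30 g malt extract, 5 g mycological peptone, 15 g agar and 10 mL Triton X-100 per litre, giving 1% (v/v). Pour detergent-free partners to show any spontaneous formation.

Second, make each count attributable to a colony. Spread 25–100 conidia per 9 cm plate, preferably 100 µL at 250 conidia/mL. Incubate at 30°C under consistent lighting. Darkness is a reasonable but unproven choice.

Third, allow for timing. Examine colony margins with a stereomicroscope on day 6, and again on day 14 for slow isolates.

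Fourth, allow for colony number. For each plate, calculate S/N, where S is the number of sclerotia on well-separated colonies and N is the number of those colonies. Record density and the fraction of colonies with sclerotia.

Fifth, allow for growth. Record colony size on Triton, because a detergent-sensitive isolate may look incapable. Measure ordinary diameter and conidial yield on separate plates without detergent.

Finally, induction varies, so include the laboratory strain on the same batch in about three independent runs and rank within runs. Try these unfamiliar isolates first at 0, 0.05, 0.1, 0.5 and 1% Triton, and on oatmeal agar as a second base.

The evidence is qualitative, so the curator must establish yields herself. Her ranking describes Triton-induced formation only, and the class should not expect ascospores inside.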